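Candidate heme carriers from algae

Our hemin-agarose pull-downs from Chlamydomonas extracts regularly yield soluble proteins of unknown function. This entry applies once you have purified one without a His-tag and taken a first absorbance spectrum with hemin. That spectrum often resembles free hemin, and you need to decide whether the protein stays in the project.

1. Mix protein and hemin at 10 µM each, with and without 5 mM fresh dithiothreitol. Reductant can bring out a faster, taller Soret peak.
2. Age protein-only and hemin-only controls alongside both reactions, because backgrounds drift.
3. Scan hourly for six hours, storing tubes in darkness at 20 °C. Early scans can miss binding, which can take over four hours in the TANGO2 family. Algal proteins may differ.
4. Subtract the buffer-blanked controls and follow 412 nm before rejecting or titrating anything. The plateau tells you how long to incubate.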